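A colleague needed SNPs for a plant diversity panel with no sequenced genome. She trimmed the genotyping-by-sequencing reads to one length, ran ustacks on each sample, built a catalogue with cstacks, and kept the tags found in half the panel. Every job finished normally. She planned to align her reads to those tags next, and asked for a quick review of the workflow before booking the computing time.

A clean log does not establish that the catalogue is complete. Most shared tags can vanish during cstacks merging, with deeply sequenced loci especially vulnerable, and alignment cannot restore a locus missing from the reference.

She should repeat the merge using ustacks itself. Its input is a single FASTQ of all per-sample consensus sequences, with uniform high qualities and unique, sample-labelled names. She needs `-m 1`, since a record now means an entire locus, and can start with `-M 2 -N 4` for diverse material. Her 50% filter then applies to distinct samples per cluster.

Her workflow also lacks a redundancy check. Alleles left as separate references each collect their own reads, concealing the SNP between them. After filtering, she should compare the tags with blastn and reduce each group with at least 98% identity to one representative, before Bowtie 2 and GATK.

The original catalogue remains a useful control, as nearly all its shared tags should reappear. The benefit has had little testing across species or software versions, and will be small if cstacks was already coping.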